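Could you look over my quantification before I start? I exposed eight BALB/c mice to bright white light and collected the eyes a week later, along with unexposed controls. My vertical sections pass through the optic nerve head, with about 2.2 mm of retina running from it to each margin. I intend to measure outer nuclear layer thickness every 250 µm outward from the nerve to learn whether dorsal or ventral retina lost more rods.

Your sections have equal lengths of retina on both sides of the nerve, so splitting there gives true halves. The choice of divider causes trouble when the nerve is well off center, as in adult zebrafish. There it lies ventrally, damage between it and the middle of the arc gets called dorsal, and the halves must be defined from the arc's midpoint. In your mice the two landmarks coincide, so go ahead as planned.

Confirm which side is dorsal from your orientation mark, and code the slides so that you measure blind to exposure. At each 250 µm step, measure thickness perpendicular to the layers, avoiding folds and obliquely cut areas. Rods make up the great majority of mouse photoreceptors, so thickness is a reasonable proxy for their survival.

Plot thickness against distance from the nerve. At each position, calculate percentage loss as 100 × (1 − exposed thickness / mean control thickness). Average the positions on each side, then compare dorsal with ventral loss as paired values, with one pair per mouse.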